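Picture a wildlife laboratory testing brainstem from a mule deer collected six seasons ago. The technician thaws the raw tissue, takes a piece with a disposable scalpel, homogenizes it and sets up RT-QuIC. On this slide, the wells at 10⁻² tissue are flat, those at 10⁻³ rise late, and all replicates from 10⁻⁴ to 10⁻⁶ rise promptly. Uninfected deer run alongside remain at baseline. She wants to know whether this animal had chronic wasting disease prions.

She can read this in the ordinary way, as a positive with inhibition at the top of the series.

When would we hesitate? Suppose the brain had come out of formalin and paraffin. Dewaxed tissue amplifies even when concentrated, probably because solvents strip out inhibitors, and the worry becomes false signal in negatives. We would want new blades for trimming and for sampling, followed by one calling dilution tested against many matched controls.

But she thawed raw tissue. It never met those solvents or a shared microtome, and its inhibitors are still present. Diluting relieves the inhibition while leaving plenty of seeds, which explains why less brain gives a better reaction.

So she follows her usual routine. She confirms that the plate controls passed, applies the laboratory's established threshold for frozen brain, and counts the wells crossing it within the time limit. Every replicate qualifies over three successive dilutions. She therefore reports prion seeding activity, notes the inhibition at 10⁻², and moves on to the next deer.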